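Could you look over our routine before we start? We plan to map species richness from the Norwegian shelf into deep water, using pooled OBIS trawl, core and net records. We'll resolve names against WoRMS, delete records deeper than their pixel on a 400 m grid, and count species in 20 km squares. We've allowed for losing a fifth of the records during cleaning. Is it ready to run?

Synonyms would ordinarily be the worry in a richness map, but you are already resolving the names.

I'd hold off over the depth step, which allows no margin at a limit that many legitimate samples touch. A rule like that can turn minor inaccuracies into wholesale rejection, especially when many entries share one measurement.

Your cores and bottom trawls touch the limit, and all the species from a station share its depth and position. One small mismatch can probably remove them together. The shelf could then look poorer in species than it is.

A fifth may be far too low an allowance. Shelf-heavy compilations can lose about half of their records with a depth, largely from the shelf itself, and only about 5% of what remains may be benthic. Findings elsewhere are mixed, so run a random sample before you promise any figure.

Then split the step in two. First exclude records reported deeper than 500 m but located on the shallow side of that contour. This may catch only about 0.3%, though it misses errors within a zone. Build your richness map from what passes, including records without depth, flagged and assigned to zones by position. Next, calculate sampling depth minus seafloor depth, both positive downward, and flag values above a tolerance based on reported depth accuracy. Withhold those from any habitat split, keep them in the dataset, and report the two checks' counts separately.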